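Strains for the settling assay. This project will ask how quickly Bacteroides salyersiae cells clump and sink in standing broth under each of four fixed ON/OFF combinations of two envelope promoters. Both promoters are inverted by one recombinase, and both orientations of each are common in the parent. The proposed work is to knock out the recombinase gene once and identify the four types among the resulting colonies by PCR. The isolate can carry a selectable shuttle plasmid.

1. Build several independent knockout lineages and PCR-type a few colonies from each. In Bacteroides fragilis YCH46, deleting the recombinase BF2766 freezes two promoters and can return only one combination. The same behavior here would leave you three strains short.
2. Keep the combinations you find. If lineages differ, screen more of them for common combinations.
3. If all match or a rare combination is missing, try returning the gene to one mutant on a replicating, nonintegrating plasmid. Grow under selection and confirm both orientations of each promoter, which shows that flipping has resumed.
4. Passage several cultures without antibiotic and type about 30 sensitive clones. Plasmid loss locks the promoters again, and in YCH46 this delivers all four combinations.
5. Restreak and confirm gene loss, plasmid loss and stable orientations, so that strains cannot drift.

A trainee asks, "Do we actually know why the knockouts can all come out alike?"

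Not for certain. They may reflect the culture's dominant orientations, although descent from one founder would better explain uniformity at a balanced promoter. Either way, start with separate lineages.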